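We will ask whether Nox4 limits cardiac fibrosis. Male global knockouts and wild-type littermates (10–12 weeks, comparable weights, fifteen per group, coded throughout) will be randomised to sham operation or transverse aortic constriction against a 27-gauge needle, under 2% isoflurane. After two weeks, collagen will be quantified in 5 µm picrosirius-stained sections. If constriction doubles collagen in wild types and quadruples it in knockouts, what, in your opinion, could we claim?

The obvious reading is that Nox4 restrains the fibrotic response to pressure overload. Each genotype has its own sham baseline, and a fourfold rise against a twofold rise is a substantial difference. It should be tested as a genotype-by-surgery interaction, with the mouse as the unit of analysis.

That reading could be undone if the knockouts received tighter constrictions. Hand-tied ligatures do vary, and a heavier load produces more fibrosis. To create this result, however, the bands would have to be consistently tighter in one genotype. Here the same 27-gauge needle sets the lumen in every animal, and the mice are littermates of the same sex and similar age and weight, so their aortas should be narrowed to a similar degree. Because they are coded throughout, the surgeon cannot favour either group. The remaining variation from knot to knot should fall on both genotypes and widen the scatter. With fifteen per group, a chance imbalance large enough to double the fold increase in collagen is unlikely.

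The straightforward interpretation therefore holds. You could claim that Nox4 limits cardiac collagen accumulation during two weeks of pressure overload in male mice, since its deletion raises the response from twofold to fourfold. As the knockout is global, the claim applies to Nox4 in the whole animal and does not assign the protection to a particular cell type.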